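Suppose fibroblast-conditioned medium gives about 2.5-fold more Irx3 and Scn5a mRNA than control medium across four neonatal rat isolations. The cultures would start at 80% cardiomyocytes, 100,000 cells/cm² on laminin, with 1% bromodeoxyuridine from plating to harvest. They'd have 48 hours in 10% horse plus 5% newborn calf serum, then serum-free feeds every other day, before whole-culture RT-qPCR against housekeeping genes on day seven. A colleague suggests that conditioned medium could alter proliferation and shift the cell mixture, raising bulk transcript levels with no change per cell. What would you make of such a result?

The detail that stands out is that you start at 80% cardiomyocytes and keep bromodeoxyuridine present throughout. I take 1% to mean a dilution of a stock, so record the final molarity. It is there to suppress non-myocyte expansion, and dense plating and serum withdrawal after 48 hours restrain growth further. The myocytes themselves divide very little.

Could a changed mixture still give 2.5-fold? Suppose these transcripts come from myocytes and each cell contributes roughly similar housekeeping RNA. Going from 80% myocytes to a completely pure culture would then give only 1.25-fold. To reach 2.5-fold, the controls would have to fall to 40% myocytes or less, even with the treated wells becoming pure. That means roughly a sixfold expansion of non-myocytes in the controls alone, despite bromodeoxyuridine and five days without serum, or a loss of myocytes so large you couldn't miss it. And if conditioned medium encouraged fibroblast growth, which is the more natural expectation, it would dilute these transcripts and shrink your effect.

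So my proliferation idea doesn't account for this result. With a consistent increase across four isolations, I'd read it as conditioned medium raising Irx3 and Scn5a mRNA in the cardiomyocytes, by about 2.5-fold on average. That fits a shift towards a conduction-like expression programme. Analyse the ΔCt values paired by isolation, with n equal to four, and report the fold change with its confidence interval.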